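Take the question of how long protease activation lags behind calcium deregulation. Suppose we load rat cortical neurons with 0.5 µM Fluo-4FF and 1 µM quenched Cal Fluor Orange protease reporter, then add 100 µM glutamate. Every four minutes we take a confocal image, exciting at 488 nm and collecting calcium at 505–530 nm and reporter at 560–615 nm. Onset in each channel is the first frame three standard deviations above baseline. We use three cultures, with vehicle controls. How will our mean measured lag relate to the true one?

The measured lag is the difference between two threshold crossings, so it depends on each channel reporting only its own dye. Fluo-4FF peaks near 516 nm, but its emission tail extends into the 560–615 nm window, at roughly a tenth of the signal in the green window before detector gains are considered. Meanwhile, Cal Fluor Orange absorbs maximally near 540 nm, is excited inefficiently at 488 nm and starts out quenched. The reporter baseline is therefore dim, and the leak only has to exceed three standard deviations of that baseline to register as onset. Fluo-4FF brightens many-fold during deregulation, so this is likely to happen in the same frame as the calcium rise. Vehicle controls cannot reveal it, because their calcium stays low.

Sampling every four minutes delays each detected onset by about two minutes on average, but these delays largely cancel in the difference. Individual lags will be coarse, with little bias in the mean. The need for cleaved product to accumulate would lengthen the lag, but that matters only if leaked calcium signal has not already crossed the threshold.

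The first calcium crossing may also mark the initial glutamate response rather than delayed deregulation. The low affinity of Fluo-4FF reduces this risk without removing it, so the traces should be scored for the secondary, sustained rise.

The mean measured lag will most likely be shorter than the true one, collapsing towards zero and making protease activation look simultaneous with the calcium rise. The remedy is to image sequentially, exciting the reporter at about 543 or 561 nm with a suitable emission window. Alternatively, the leak can be measured in glutamate-treated neurons loaded with Fluo-4FF alone and subtracted before thresholding. Those neurons should show no reporter onset after correction.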